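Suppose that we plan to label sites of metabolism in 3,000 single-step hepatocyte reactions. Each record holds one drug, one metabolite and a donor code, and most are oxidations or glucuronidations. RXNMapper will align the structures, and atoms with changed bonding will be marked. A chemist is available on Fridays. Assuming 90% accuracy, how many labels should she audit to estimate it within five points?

The audit rests on an assumed accuracy for matching two lists, one of which contains items absent from the other. A program seeking an origin for everything may give these newcomers false origins, and so report changes that never occurred.

Here the newcomers are the added oxygens and sugar atoms. RXNMapper can assign an existing oxygen to a new group, marking untouched positions. An audit sized for 90% accuracy would be too small, and would examine labels that need redoing.

Settle the mapper before booking the Fridays. Evidence is limited to one database, but expect RXNMapper to get about half of such records exactly right, against two-thirds for maximum common substructure (MCS) alignment, probably because of those false origins. LocalMapper does as well as MCS.

Use MCS, then apply chemical rules, such as labelling the atom that gains a neighbour in an addition. Only then is 90% a reasonable, if hopeful, assumption. The sample size is 1.96² × 0.9 × 0.1/0.05², so schedule about 140 random records, counting exact and partial matches separately.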